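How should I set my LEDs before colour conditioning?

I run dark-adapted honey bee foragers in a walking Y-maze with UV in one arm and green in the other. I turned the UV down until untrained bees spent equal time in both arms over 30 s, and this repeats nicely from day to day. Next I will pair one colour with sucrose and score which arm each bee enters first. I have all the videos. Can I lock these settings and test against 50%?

Score first entries in those videos before you lock anything. Time in an arm depends on both entering and staying. Ignoring switching, equal time means pUV × dUV = pGreen × dGreen, where p is the fraction entering and d is their mean stay. Confined bees tend to stay longer in UV, so you have probably dimmed it until it loses the first choice. Expect only about a third to enter it first, which could make untrained bees look as though they had learned green.

Since you will score first entry, calibrate on first entry. Run several intensity ratios at 30 s, fit the fraction entering UV first against log ratio, and take the point where it reaches 0.5. Confirm with fresh bees, requiring the confidence interval to lie within a margin chosen beforehand.

Also plot the fraction in each arm every second. The new setting should leave excess time in UV, although that is an untested prediction which your plot will check. If the readouts disagree, change the pair or compare trained bees with measured controls given the same light exposure.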